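A hasty reader assumes that small ants, gaping wider on a bite sensor, must be further from their strongest jaw angle. That angle probably changes with size, so they may be closer. Applying one correction curve can push the estimated dependence of force on mass the wrong way.

Similarly, a polymer film flattens faster when it slips along its support. Set slip to zero, and the fit looks fine but makes the polymer too runny. In both, a mistaken constraint contaminates the estimate.

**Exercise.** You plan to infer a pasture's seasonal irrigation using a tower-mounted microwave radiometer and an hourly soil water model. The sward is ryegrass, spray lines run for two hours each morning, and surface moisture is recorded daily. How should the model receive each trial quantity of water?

**Solution.** The delivery schedule is your constraint, equivalent to the single curve or zero slip, and the water quantity inherits its error. A schedule that leaves simulated soil too dry will overstate consumption.

In land surface models, continuous delivery can do just that. A deficit of 0.01 cm³/cm³ can add 20% or more, and morning-watered totals can be overstated by half despite excellent correlation. Findings conflict, and this setup is untested, so check it. Simulate equal water continuously and in two-hour pulses, then divide the mean moisture gap at observation times by the moisture gained per extra millimetre. That approximates the error. For the retrieval, deliver every trial quantity during the actual two hours.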